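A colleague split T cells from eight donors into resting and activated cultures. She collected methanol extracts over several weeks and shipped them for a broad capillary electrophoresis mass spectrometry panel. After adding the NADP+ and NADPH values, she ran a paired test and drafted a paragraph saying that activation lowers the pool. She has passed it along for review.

NADP+ and NADPH are unstable in general-purpose extracts, and activation may change how much survives or ionizes. Donor pairing cannot remove that bias, so the apparent fall could conceal a rise.

Hold the paragraph and look for contradictions among precursors and pentose phosphate intermediates. Then, regardless, extract fresh cultures in cold acidified solvent, neutralize after about three minutes, and measure both forms that day by calibrated, targeted LC-MS. Confirm similar recovery in both conditions with separate spikes of each form. Report the direction from these new totals, normalized to protein.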